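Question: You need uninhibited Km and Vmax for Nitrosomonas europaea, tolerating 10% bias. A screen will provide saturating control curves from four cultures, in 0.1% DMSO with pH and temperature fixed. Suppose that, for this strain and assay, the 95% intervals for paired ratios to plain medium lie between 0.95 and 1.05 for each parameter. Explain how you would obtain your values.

Model answer: One might fear that the plateau is poorly defined, but the curves reach saturation.

The available baseline contains an additive, and an additive that mimics treatment hides part of its effect. Similarly, immune cells in nominally uniform attractant can drift directionally, possibly because their collagen gel binds it, making true guidance look weaker. In ammonia oxidizers, 0.1% DMSO can reduce both apparent parameters by a tenth to a third without altering growth, with Nitrosospira multiformis apparently more sensitive. Because laboratories differ, reuse depends on a local comparison with solvent-free curves.

That comparison is supplied here. Both intervals sit wholly inside the tolerance, which establishes more than a nonsignificant difference would. I would therefore use the screen's controls, fit each culture separately, and report mean Km and Vmax with confidence intervals, stating the assay conditions.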